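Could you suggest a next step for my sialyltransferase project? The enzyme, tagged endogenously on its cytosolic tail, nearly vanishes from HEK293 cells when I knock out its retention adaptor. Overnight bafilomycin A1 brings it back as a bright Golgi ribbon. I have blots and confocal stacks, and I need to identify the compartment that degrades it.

Prolonged bafilomycin can apparently block Golgi exit, so that ribbon need not mark the degradation site. Leave the drug out and purify lysosomes from wild-type and knockout cells, each either untreated or given E64d, leupeptin and pepstatin A for 24 hours. Check purity, blot for the tag, and normalize to LAMP1. Expose long enough to see small stubs, which microscopy can miss. Extra enzyme with fragments in knockout lysosomes supports delivery. You need the inhibitor set because digestion can erase that excess. If both sets are negative, the question stays open.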